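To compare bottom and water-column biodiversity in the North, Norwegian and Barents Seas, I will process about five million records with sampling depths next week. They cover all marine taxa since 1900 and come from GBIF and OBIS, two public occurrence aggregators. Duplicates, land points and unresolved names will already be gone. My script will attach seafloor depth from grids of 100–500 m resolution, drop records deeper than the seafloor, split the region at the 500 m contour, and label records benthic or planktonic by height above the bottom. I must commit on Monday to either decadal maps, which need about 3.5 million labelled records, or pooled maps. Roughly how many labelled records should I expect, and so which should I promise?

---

The step that could cost me most records is dropping those deeper than the seafloor. It sounds like removing rare mistakes, but a grab, core or bottom trawl samples at the seafloor itself. Its recorded depth and the grid depth are therefore two estimates of the same quantity, differing through tides, rounded positions and relief within a cell. If those errors are roughly symmetrical, about half of perfectly good bottom records will fall below the gridded seabed, although findings on how much this check actually removes are mixed. Finer resolution shrinks the discrepancies without changing that fraction, because even a few centimetres fails a strict test.

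How much that matters depends on the bottom-sampled share. These seas are heavily covered by trawl surveys and seabed monitoring, and each sample yields many species records. I would guess that 50 to 80 percent of the total comes from the bottom. Losing half removes 1.25 to 2 million records, leaving 3 to 3.75 million before any other losses.

Would water-column records suffer similarly? Most lie well above the bed, so modest errors are harmless. Coarse old coordinates and shallow coastal cells will still put some underground, and I would allow another 100,000 to 300,000 losses. The 500 m split only divides the records into two groups, so it costs essentially nothing. Labelling by height also loses nothing if one cutoff assigns every survivor, although the benthic group will already have been disproportionately thinned.

That puts my central estimate below the requirement. Reaching 3.5 million means losing no more than 30 percent, which needs either a bottom share near the low end of my guess or recorded depths that tend to be shallower than the grid.

I expect roughly 3 million labelled records, plausibly 2.5 to 3.8 million, and put the chance of falling short at about three in four. Promise pooled maps on Monday. As one precaution, keep records lying slightly below the gridded seabed as benthic, using a depth-dependent tolerance, which may recover enough to offer decadal maps later.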